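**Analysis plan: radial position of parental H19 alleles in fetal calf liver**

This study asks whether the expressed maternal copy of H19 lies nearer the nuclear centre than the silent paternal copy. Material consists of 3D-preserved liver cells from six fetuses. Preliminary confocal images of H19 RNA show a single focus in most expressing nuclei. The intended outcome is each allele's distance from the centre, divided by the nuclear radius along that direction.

**Validation.** No focus will be assigned to an allele until RNA and locus are shown to coincide. Single H19 foci can lie away from both copies more often than not, although whether this extends to calf liver is uncertain.

**Labelling.** RNA will be detected before denaturation with a biotinylated probe and tyramide. Cells will then be repermeabilized, denatured and hybridized with a contrasting locus probe. Controls will comprise RNase treatment and a transcript known to remain at its gene.

**Scoring.** In nuclei with two DNA signals, we will compute d = √(Δx² + Δy² + Δz²) between each focus centre and the nearest allele centre. We will report the distribution and the proportion within 0.75 µm (three 0.25 µm z-steps), verifying that cutoff with the control transcript. Nuclei with multiple foci will be tabulated separately.

**Decision.** If foci consistently adjoin a locus, H19 will identify the maternal allele. Otherwise, nascent IGF2 RNA will tag the paternal region, subject to the same validation and independent confirmation of imprinting, and the untagged copy will be presumed maternal. All allele positions will come from DNA signals.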